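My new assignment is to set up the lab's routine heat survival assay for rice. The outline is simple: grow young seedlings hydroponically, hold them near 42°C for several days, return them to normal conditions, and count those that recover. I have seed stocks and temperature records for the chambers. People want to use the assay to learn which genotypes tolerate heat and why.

Setting temperature alone would leave me unsure what kills these plants. Transpiration can outrun uptake and fatally dry a shoot whose roots are underwater. I will therefore run every genotype at about 65% humidity and near saturation, replenishing solution and picking a duration that leaves partial survival. Humid air should save more seedlings, even though it limits cooling. Where a genotype's advantage narrows there, I will suspect water retention, and where some persists, other defenses. The supporting evidence is limited, so I will verify this with leaf water content and leaf temperatures.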